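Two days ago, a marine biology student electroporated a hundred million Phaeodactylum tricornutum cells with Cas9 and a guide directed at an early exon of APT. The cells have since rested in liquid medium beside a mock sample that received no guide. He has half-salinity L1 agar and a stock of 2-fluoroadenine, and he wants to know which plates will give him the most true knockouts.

Colonies equal knockouts times their chance of growing, plus unedited cells times their chance of escaping. A good medium raises the first chance while keeping the second negligible. Using 10 µM 2-fluoroadenine alone prevents escape but loses many knockouts. Including 5 µg/ml adenine recovers substantially more with selection intact, although it injures wild type and the knockouts lack its salvage enzyme. He should therefore use both compounds. Because the gain is sparsely documented, he should compare genotyped knockouts from equal portions plated with and without adenine, confirming that the mock grows on neither.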